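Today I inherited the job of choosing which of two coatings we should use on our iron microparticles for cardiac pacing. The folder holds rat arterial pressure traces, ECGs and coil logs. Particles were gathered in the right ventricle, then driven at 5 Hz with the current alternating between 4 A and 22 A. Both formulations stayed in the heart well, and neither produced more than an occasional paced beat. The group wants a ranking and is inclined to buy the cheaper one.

The current never falls below 4 A. That probably explains why both formulations stayed put and neither paced. Loose particles apparently excite the heart by relaxing away from the wall and striking it again. Under a continuous field they only squeeze it, however impressive the peak force. I cannot call the coatings equivalent under a waveform that would make either fail, so I need new recordings.

1. I will collect with steady current during injection and for 30–60 seconds afterward, since injecting during pulsing works poorly. My starting point is 15 mg of roughly 8 µm particles at about 0.2 T and 42 T/m, using whatever current our coil needs.
2. I will then use square pulses at twice that current for 40 ms, with zero for 160 ms. This is the change that matters most. I will not shorten the gap to save particles, because that also nearly abolishes capture. For slower rates, I will keep pulses at 30–60 ms and extend the gap.
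3. I will verify zero current by measurement and confirm that the core has low coercivity. Each edge takes roughly inductance × current change / driver voltage, and about 20 ms should be fast enough.
4. I will count synchronized beats on arterial pressure, because the coil distorts the ECG.
5. To test my diagnosis, I will run the old waveform first in a pilot animal, then switch without reinjecting. If capture appears, the waveform was responsible.
6. I will expect capture to fade within about twenty seconds, often sooner. I can check for washout in unwashed cryosections of hearts frozen before and after pacing, with a magnet in place.

Only then will I rank the coatings by captured beats per animal under identical conditions. The evidence behind these settings is thin and the impact mechanism is inferred, so my ranking will apply to the waveform tested.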